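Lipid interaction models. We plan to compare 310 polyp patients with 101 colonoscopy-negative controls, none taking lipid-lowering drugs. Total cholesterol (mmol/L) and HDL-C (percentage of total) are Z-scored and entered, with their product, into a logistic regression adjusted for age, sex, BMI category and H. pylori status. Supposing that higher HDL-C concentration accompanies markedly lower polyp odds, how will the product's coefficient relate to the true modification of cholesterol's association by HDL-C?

If this analysis reported a false interaction despite good fit and sensible adjustment, the cause would probably lie in how the variables were defined. One candidate is that total cholesterol includes HDL-C. That overlap can correlate predictors and changes the meaning of their main effects, but additive effects of HDL and non-HDL concentrations remain additive when rewritten as total and HDL concentrations. It creates no interaction by itself.

The units matter more. If T is total cholesterol and P is HDL-C percentage, then T × P/100 is exactly the HDL-C concentration, H. Z-scoring only rescales this product and adds linear terms already in the model. The regression therefore effectively contains T, P and H, with the supposed interaction carrying the main effect of H.

If the true log odds are a + bT + cH, with no modification at all, the product's coefficient is c × SD(T) × SD(P)/100. With rough, illustrative SDs of 1 mmol/L and 7 percentage points, and c of −2 per mmol/L, this gives −0.14, an interaction odds ratio of 0.87. That might not reach significance in this sample, but it is as large as a plausible real interaction, and covariate adjustment cannot remove it.

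The coefficient will therefore tend to be negative even when true modification is zero, and it does not estimate that modification. HDL-C should be converted to mmol/L and the model refitted with both standardised concentrations and their product.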